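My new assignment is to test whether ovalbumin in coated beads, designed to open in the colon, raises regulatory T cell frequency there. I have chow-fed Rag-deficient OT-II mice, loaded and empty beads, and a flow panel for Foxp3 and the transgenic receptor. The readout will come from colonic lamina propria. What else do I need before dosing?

The customary shortcut is to confirm a nearly Treg-free spleen and credit all colonic Tregs to treatment, but the spleen can miss a resident gut population. Chow-fed Rag2-deficient DO11.10 mice never given ovalbumin can exceed wild-type Foxp3+ percentages among gut CD4+ cells, with no thymic Tregs and very few splenic ones. Labs get differing results, and the pattern isn't established for other receptors, including mine.

So I'll first compare colon with spleen in our untreated mice, scoring Foxp3 among live transgenic CD4+ cells. Then I'll judge the loaded beads against colons from mice given empty beads and identical chow.

Is that sure to work? I can rely on that comparison to account for whatever background we have. Lowering the background is less certain. In DO11.10 mice, purified casein diet begun before weaning reduces it in small intestinal lamina propria and mesenteric nodes. For my colons it would only be worth a try, checked against untreated chow-fed animals. I'm reserving the empty-bead group today.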